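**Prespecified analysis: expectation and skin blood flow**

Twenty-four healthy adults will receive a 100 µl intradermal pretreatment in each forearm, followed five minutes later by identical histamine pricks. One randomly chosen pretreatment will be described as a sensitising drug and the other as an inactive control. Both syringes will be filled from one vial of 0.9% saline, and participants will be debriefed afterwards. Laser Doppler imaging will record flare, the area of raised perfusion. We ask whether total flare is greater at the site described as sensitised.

The analysis will be an ordinary paired comparison of the two arms.

Such a comparison can be misread when one pretreatment contains something that produces extra flare by itself. In healthy human forearm skin, for instance, 1 mg intradermal furosemide makes the flare about twice as large as saline does, unaccompanied by itch or swelling. Results on that point are mixed across laboratories, which is why a group injecting a drug should image it alone against saline before claiming an altered response to the challenge.

Here, both syringes hold the same saline. The injections will produce some flare, but their contents, volume and timing are identical, so no drug or formulation can favour either arm. Only the description differs, and its effect on total flare is what we want to measure. No sessions without histamine are required.

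1. We will scan 25 cm² at each site before the pretreatment, and then every minute for ten minutes after histamine.
2. Each site's threshold will be the mean of its baseline pixels plus two standard deviations.
3. An analyst unaware of the descriptions will measure the contiguous area above threshold around the injection. The primary outcome will be that area averaged over the ten scans.
4. For each participant, we will subtract the area at the site described as inactive from the area at the site described as sensitised.
5. We will calculate the mean difference and its 95% confidence interval, as mean ± t × SD/√n. Here SD is the standard deviation of the differences, n is the number of participants, and t is the critical value for n − 1 degrees of freedom.

Itch ratings and wheal diameters will be analysed separately as secondary outcomes. We will apply a two-sided paired t test and report the flare difference as the effect of the description.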